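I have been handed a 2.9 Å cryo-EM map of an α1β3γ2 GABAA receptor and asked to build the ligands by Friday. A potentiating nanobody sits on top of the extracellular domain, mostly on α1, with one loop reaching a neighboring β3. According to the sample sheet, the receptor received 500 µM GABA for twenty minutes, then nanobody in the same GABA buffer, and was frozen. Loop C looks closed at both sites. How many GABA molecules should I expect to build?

That β3 contact would matter if the nanobody had met an empty receptor. A potentiator added first may close the contacted subunit's pocket from a distance and keep later agonist out. Here, though, saturating GABA had twenty minutes to enter before the nanobody arrived, and it was never removed. The usual expectation of two occupied sites therefore holds. I will inspect both pockets at one contour in the unsymmetrized map, fit GABA into the density at each, refine, and check the contacts as usual. I have no reason to request another sample.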